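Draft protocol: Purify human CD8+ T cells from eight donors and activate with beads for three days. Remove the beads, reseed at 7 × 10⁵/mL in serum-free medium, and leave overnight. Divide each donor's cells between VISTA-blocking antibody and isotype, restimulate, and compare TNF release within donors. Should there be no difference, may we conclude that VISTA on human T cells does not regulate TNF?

Donor variation is the familiar objection, but the paired design deals with it. My concern is that the target is assumed to be present after preparation. Blocking an absent molecule gives the same result as blocking an unimportant one, and preparation itself can determine which you are doing.

The overnight reseeding could hide a real function in this way. Activated mouse CD8+ cells hold surface VISTA for at least three days when dense, yet lose it within one below about 3 × 10⁶/mL. This is unexplained and has not been established in human cells, which may lack detectable VISTA in vitro anyway. A null result would therefore be uninformative without these additions:

1. Keep a pilot culture dense during activation, then reseed at 0.5, 1, 2, 3 and 5 × 10⁶/mL in the assay plates.
2. Stain against an isotype before reseeding, at 24 hours and at the endpoint.
3. Adopt the lowest density that preserves VISTA and viability. If none gives staining, report that this system cannot test the question.
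4. In the full experiment, confirm expression in untreated wells from every donor.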